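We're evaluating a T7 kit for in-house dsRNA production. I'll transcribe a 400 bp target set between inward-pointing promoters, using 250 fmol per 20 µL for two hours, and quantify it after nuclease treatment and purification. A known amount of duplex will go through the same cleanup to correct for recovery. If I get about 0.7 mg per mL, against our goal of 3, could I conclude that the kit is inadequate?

Losses during cleanup would be most people's concern, but your recovery correction covers those.

The harder problem is that your test makes enzymes work against oncoming enzymes. When workers obstruct each other, low output says little about their individual ability. Your polymerases probably interfere as they converge, and 0.7 mg per mL is ordinary for that layout. You could reject a perfectly good kit.

Judge it with outward-facing promoters that each transcribe a separate target copy, which yield three- to sevenfold more in vitro. Arrange the copies as direct repeats, leaving about 225 bp between the promoters. Add three terminators beyond each copy, cut in the backbone, and trim with RNase T1 alongside DNase, which gives fewer apparent multimers than run-off. Keep your dose and incubation unchanged, and look for roughly 3–4 mg per mL before deciding about the kit.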